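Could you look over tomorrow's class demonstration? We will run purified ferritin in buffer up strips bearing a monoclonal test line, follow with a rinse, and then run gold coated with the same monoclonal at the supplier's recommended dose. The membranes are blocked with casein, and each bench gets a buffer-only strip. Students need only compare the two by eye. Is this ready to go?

Most people would worry about gold sticking nonspecifically, but your blocking limits that and the buffer strips would expose it.

What caught my eye was two reagents sharing one set of sites, since the earlier arrival can leave too few for the later. In ordinary same-antibody strips, conjugate travels with the antigen and can apparently cover the epitopes needed for capture. More antibody per particle, or more particles, may then weaken the line. Labs differ on this, so developers of those strips should titrate both.

For that to happen, however, the detector must reach the antigen before the line does. Your ferritin is captured first, and the rinse clears whatever remains free. By the time gold arrives, the line already holds the sites it needs, and gold binding to the exposed ones simply gives signal. Run the demonstration as written, at the recommended dose.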